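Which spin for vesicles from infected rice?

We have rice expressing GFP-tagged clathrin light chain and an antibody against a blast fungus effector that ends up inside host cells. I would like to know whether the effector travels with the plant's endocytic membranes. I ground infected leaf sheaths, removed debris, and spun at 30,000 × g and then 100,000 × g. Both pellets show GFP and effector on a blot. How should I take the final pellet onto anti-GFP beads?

Best answer: Make the 30,000 × g pellet your main sample. Free coated vesicles are small enough to need the harder spin, but plant vesicles lose clathrin gradually and still carry some at the early endosome. Your bait can therefore catch larger compartments that sediment early, and these may hold most of the recoverable effector.

Your blot cannot choose between the pellets. Effector in the final one could sit in unrelated vesicles, including fungal ones, that the beads will leave behind.

Resuspend each pellet gently without detergent, incubate each with its own anti-GFP beads, wash and elute. Load eluates representing equal weights of sheath. Compare total effector, then effector divided by captured GFP-clathrin, and continue with the better fraction. Check that ER, Golgi and chloroplast markers wash away, along with a fungal protein that stays outside host cells.

This preference has only qualitative support, from Phytophthora in Nicotiana benthamiana, so do run both pellets once in rice. A positive result shows association. To claim that the effector is enclosed, add a protease protection assay.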